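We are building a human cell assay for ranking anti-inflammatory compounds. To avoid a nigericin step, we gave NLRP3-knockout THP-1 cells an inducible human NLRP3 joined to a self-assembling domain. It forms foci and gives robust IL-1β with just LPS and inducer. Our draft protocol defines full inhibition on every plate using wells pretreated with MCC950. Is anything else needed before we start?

MCC950 works by holding NLRP3 closed, and scaffolds that cluster the protein into spontaneous activity appear to undermine that state. Your full-inhibition wells could therefore read as high as vehicle despite pretreatment. This is known only from a few mouse fusions, so check your human line in a pilot.

Compare MCC950 (0.1–10 µM) with oridonin (0.5–2.5 µM), RRx-001 (0.1–0.5 µM), CY-09 (1.5–6 µM) and G5 (0.3–1.25 µM), treating these as starting ranges. Apply them 30 minutes before LPS and inducer, read IL-1β roughly 11 hours afterward, and calculate 100 × treated/vehicle. Include nigericin-stimulated unfused NLRP3 and mouse R258W to verify the MCC950, a trimerized pyrin domain to expose nonspecific doses, and a Walker A version of your fusion to test its need for ATP binding.

If only MCC950 fails and the Walker A version is inactive, the assay still reports NACHT-dependent signaling. Choose a reference inhibitor that spares the pyrin control. Also rank compounds in conventionally triggered cells, because your line could miss those that act like MCC950.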